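An instrument reports what a sample has become by the time you measure it, and reactions can continue throughout the wait. Take a salt left for weeks to crystallise from ethanol and water. Occasionally its trifluoromethyl group, ordinarily very stable, changes into a carboxylic acid. Explain away the odd X-ray data as disorder, and you describe a compound that is no longer there.

Or take an enzyme that hydroxylates arginine twice. Remove the enzyme, and the product can still shed a hydroxyl. You find too little finished product, plus something resembling an intermediate that possibly arose only by decay. In both cases, a latecomer could be mistaken for an earlier form. Now try a prediction.

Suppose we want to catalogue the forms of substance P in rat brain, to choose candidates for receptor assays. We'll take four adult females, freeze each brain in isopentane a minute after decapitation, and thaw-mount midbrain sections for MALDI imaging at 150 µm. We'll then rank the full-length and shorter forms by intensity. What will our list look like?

Ask yourselves where the chemistry is stopped for good. It never is, and so early forms will be undercounted and late ones overcounted. Full-length substance P is our original salt, and its fragments are our doubtful intermediates. Short forms will look too prominent, some by severalfold, and we might spend months testing molecules made largely after death.

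Those chemists can try working faster. We have hardly any time left to save, because peptidases act right up to freezing and probably wake again when sections thaw. Snap-freezing at one minute does not preserve these peptides, so we must inactivate the enzymes first. Have a conductive stabilizer waiting at 95 °C, and start the whole, unfrozen brain within a minute of decapitation. Use the structure-preserving program, whose slight flattening won't trouble us at 150 µm. Let the heat reach the core, and then freeze the brain and store it at −80 °C.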